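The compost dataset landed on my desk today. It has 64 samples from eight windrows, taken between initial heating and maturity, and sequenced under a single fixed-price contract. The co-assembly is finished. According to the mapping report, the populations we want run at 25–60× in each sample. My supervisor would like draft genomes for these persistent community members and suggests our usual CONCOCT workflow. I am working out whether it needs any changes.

The figure of 25–60× applies to each sample individually. Sixty-four libraries on a fixed budget would worry me if that left only 1–2× apiece. Then chance zeros and pseudocounts would warp the log profiles that CONCOCT clusters, and I would want fewer, deeper libraries or a multinomial model of the raw counts. Here even short contigs from our targets collect plenty of reads in every library. Dropping samples would only throw away abundance contrasts, and sparse counts give me no reason to change tools.

I will run the usual workflow. I will keep contigs above about 1 kb, build a table with 64 separate coverage columns, and give it to CONCOCT along with the sequences. Afterwards I will estimate completeness and contamination from single-copy genes and look for consistent taxonomy wherever references exist. Close strains may still share a bin.

Evidence on where shallow sampling starts to hurt is mixed, so I will also plot bin quality against depth to check that our least abundant targets hold up.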